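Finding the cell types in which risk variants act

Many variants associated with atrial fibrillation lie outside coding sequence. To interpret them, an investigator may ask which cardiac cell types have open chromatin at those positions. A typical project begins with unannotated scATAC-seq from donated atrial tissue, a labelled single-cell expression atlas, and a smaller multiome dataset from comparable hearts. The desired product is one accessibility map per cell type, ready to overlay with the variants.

Assign cell types using gene activity, and reserve peaks for the variant overlay. Count fragments from 2 kb upstream through each gene's end, treating multiome and query alike. Use this matrix as the multiome's ATAC modality when bridging atlas labels to the query. Although bridging allows peaks, and the question concerns enhancers, sparse peak counts can misclassify more cells, blurring the maps. Aggregation appears to gain more in stability than it loses in detail. This rests on limited evidence, so test both representations on labelled multiome cells excluded from fitting.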